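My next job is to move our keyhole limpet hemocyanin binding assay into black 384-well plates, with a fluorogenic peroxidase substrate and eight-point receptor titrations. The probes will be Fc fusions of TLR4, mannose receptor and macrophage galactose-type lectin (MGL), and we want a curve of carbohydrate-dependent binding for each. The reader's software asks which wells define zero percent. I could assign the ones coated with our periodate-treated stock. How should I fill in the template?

Whatever I call zero gets subtracted from every point, so that choice matters most. Smaller wells and fluorescence do not change what is stuck to the plastic. On plate-bound keyhole limpet hemocyanin, periodate weakens TLR4 and mannose receptor binding but strengthens MGL binding from low to substantial. With that stock as zero, my native MGL curve would dip below baseline, and I might blame the dispenser or decide that MGL binds regardless of sugar.

The oxidized stock is really another ligand, chemically changed and still glycosylated, and it needs its own curves. I also need PNGase F-treated protein, which loses TLR4 and mannose receptor binding while keeping roughly native MGL binding. That contrast shows what oxidation alone contributes. The digest cannot be my zero either, because some glycan remains, so I will describe the differences as treatment-sensitive binding.

I will assign zero to blocked, uncoated wells at each receptor concentration. Native, oxidized and digested protein go in as three samples, coated at equal concentration, with all three titrations run on each.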